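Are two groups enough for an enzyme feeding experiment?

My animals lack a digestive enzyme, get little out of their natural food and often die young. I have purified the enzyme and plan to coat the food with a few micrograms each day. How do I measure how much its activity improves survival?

Best answer: Most people would first compare enzyme with buffer, but that can exaggerate what the activity does. Animals that cannot extract nutrients may survive better on even a trace of accessible protein, and your enzyme is one.

Add a boiled-enzyme group and a group fed the same mass of an unrelated protein, such as albumin. Expect both to land between buffer and active enzyme, and use enough animals to resolve about half the full gap. Active versus boiled enzyme then measures catalysis, while albumin versus buffer measures the benefit of protein itself.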